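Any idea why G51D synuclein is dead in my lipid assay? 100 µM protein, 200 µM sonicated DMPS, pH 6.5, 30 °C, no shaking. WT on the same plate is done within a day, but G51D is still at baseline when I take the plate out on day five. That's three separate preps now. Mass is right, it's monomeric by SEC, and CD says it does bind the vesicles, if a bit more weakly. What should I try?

My best bet is that you're stopping too early. Under these conditions G51D can stay flat for a week or more, then rise around days 10 to 14 to well above WT. Three clean preps and a working WT control argue against a technical fault.

There are three explanations worth separating:

- Nucleation on the membrane is very slow, which I think likeliest. Timing may differ in your hands, so program 25 days and record at least 17, continuing until it has risen and stayed level for about four days. Use foil-sealed interior wells with 0.01% sodium azide, and include 200 µM protein too. Set the gain so the WT plateau uses under 1% of the range, since G51D can end up over 50 times brighter, though brightness doesn't measure yield. A separate plate at 37 °C may help, but needs its own WT control because temperature also changes the phase behaviour of DMPS.
- Too little protein is bound. Titrate DMPS into about 20 µM of each protein, following CD at 222 nm in assay buffer at 30 °C. Then try 100, 200, 400 and 800 µM DMPS with 100 µM protein. Keep salt low, since it weakens binding, and remember that excess lipid depletes the free monomer needed for growth.
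- Fibrils form but barely light up ThT. Look at the day five material by TEM or AFM beside WT. This is more telling than pelleting, since protein can sediment with lipid. If fibrils are there, follow monomer loss instead.

I'd start the long run first, with two preps and spare wells to confirm any late rise by CD and TEM. Meanwhile, image the old wells. If the run stays flat, put the lipid series and a seeding test on one plate. For seeding, add 5% sonicated fibrils, in monomer equivalents, to 50 µM G51D without lipid. Use G51D seeds if possible, made by shaking a few hundred micromolar protein at 37 °C for about a week, because failure with WT seeds could just reflect a cross-seeding barrier. Include WT with its own seeds as the control.

If G51D grows when seeded but stays flat across the lipid series for 25 days, you have good evidence for a defect in lipid-induced nucleation. I'd report that as a result, giving the lag as longer than the run, rather than adding shaking, which brings in nucleation at the air interface.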